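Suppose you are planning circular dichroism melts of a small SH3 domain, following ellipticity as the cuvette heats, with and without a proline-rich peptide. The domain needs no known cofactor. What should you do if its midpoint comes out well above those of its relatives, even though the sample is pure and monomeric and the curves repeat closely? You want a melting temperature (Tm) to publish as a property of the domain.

Find out whether the high Tm survives chelation. Repeating the melt only measures the same preparation again, and neither a gel nor a sizing column excludes bound metal.

In nanoDSF, the cell-wall-binding domain of Trichophaea saccata GH24 muramidase has a high Tm that falls after Chelex treatment. The likely cause is stray metal that favors the folded state. Such stabilization would affect a circular dichroism melt too, so check your domain as follows.

1. Reserve half of the protein, peptide and buffer untreated.
2. Wash Chelex and equilibrate it in your measurement buffer until the pH stops moving. Fresh resin is alkaline, and a pH change can itself move Tm.
3. Treat the other halves in separate tubes. Try about 50 mg of resin per mL with an hour of gentle mixing first. Include the peptide, since it could carry metal back in.
4. Remove all the beads, keep the solutions in metal-free plastic, and measure pH and protein concentration again.
5. Melt treated and untreated protein, each alone and with the corresponding peptide stock. Run triplicates at the same concentration and heating rate, at every pH you intend to publish.
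6. Subtract the treated Tm from the untreated Tm. If they agree within replicate scatter, ordinary melts are adequate.
7. For a larger drop, melt untreated protein with about 1 mM pH-matched EDTA, and treated protein with about one equivalent of zinc. A similar fall with EDTA and recovery with zinc support metal removal. Without that pattern, look into other metals, pH and protein damage before accepting the lower number.

When the controls support metal removal, publish the treated Tm as the baseline, and subtract it from the treated Tm with peptide to obtain the shift. Describe the treatment and list the original midpoint "as purified".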